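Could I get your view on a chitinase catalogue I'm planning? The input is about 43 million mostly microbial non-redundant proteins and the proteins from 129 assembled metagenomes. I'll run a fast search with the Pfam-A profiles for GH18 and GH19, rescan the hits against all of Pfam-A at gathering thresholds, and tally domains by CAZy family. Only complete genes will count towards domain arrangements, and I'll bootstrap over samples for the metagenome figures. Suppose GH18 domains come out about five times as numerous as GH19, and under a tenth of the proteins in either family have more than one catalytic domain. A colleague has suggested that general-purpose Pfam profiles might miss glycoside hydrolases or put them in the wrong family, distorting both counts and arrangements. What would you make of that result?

If this catalogue came out wrong, I would look first at the initial search. Rescanning only checks proteins already found, and bootstrapping reproduces any systematic omission. However, GH18 and GH19 have unrelated folds and dedicated Pfam profiles that correspond well to the CAZy families, so confusing them is implausible. Some divergent members will escape, but erasing a fivefold difference would require missing about four fifths of GH19 while finding nearly all GH18. Losses that large are unlikely, as is widespread failure to detect second catalytic domains once the whole protein is rescanned.

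The completeness filter is also invisible to those checks, since long, multidomain genes are more often broken in assemblies. That could lower the metagenomic fraction somewhat, but extra catalytic domains would have to be much commoner than observed to overturn the picture, and the protein collection provides a comparison less dependent on your assemblies.

I would accept the result: GH18 is roughly five times as numerous as GH19 in these datasets, and proteins in both families usually have one catalytic domain, possibly alongside binding modules. Your colleague's concern is unlikely to change either conclusion. Describe the counts as family membership, since both families include proteins that are not active chitinases.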